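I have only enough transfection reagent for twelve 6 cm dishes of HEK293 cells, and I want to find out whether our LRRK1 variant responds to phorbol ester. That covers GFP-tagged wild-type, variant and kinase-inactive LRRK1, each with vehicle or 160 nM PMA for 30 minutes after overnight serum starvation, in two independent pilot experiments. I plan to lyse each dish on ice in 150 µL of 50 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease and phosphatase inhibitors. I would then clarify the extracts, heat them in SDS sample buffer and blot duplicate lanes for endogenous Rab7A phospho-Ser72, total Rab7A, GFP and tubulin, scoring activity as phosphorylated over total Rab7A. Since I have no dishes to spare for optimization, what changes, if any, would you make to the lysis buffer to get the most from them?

A nearly confluent 6 cm dish of HEK293 cells should give you roughly 0.5 to 1 mg of protein, so 150 µL puts you around 3 to 6 mg/mL. At 20 µg per lane, that is enough for duplicate lanes on several blots, even if starvation halves the yield.

Rab7A is prenylated and sits on membranes, so we should consider whether you might lose it in the pellet. Your buffer supplies about 1.5 mg of Triton against perhaps 0.1 to 0.2 mg of cellular lipid, which should dissolve endosomal membranes comfortably. Harsher detergent would probably recover little more, and it could release DNA that makes a small sample awkward to pipette.

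The other concern is that phosphorylation might change after lysis. Your phosphatase inhibitors and the ice cover its loss. You have no EDTA, so in principle a kinase could keep working, but only 5 to 10 µL of cells is going into that buffer. Kinase, substrate, ATP and magnesium all become about twentyfold more dilute, the cold slows catalysis roughly another tenfold, and the detergent disperses the membranes that bring LRRK1 and Rab7A together. I would expect any additional phosphate to be negligible beside what accumulates during 30 minutes in warm, stimulated cells.

You also don't need LRRK1 to remain active in the extract. That would matter for an immunoprecipitation kinase assay, but your readout is already attached to Rab7A when you lyse, so stabilizers such as glycerol have no useful job here. PMA could stimulate another kinase that reaches Ser72, including endogenous LRRK1, but your kinase-inactive dishes show that background, and the GFP blot will reveal whether the variant simply expresses differently.

I would make no changes to the buffer. I am fairly confident it will not be what limits this pilot, and two experiments should show whether the variant has a clear response to PMA. Go ahead with the twelve dishes as planned.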